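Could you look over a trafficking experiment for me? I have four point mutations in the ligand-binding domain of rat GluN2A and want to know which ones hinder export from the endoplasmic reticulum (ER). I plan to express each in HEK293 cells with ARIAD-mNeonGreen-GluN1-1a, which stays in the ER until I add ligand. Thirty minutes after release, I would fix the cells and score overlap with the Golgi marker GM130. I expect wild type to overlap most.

Make surface staining your main readout. In these cells, GluN1/GluN2A reaches the surface within about an hour without detectably building up in the Golgi, so your overlap score could make even wild type look retained.

Labs differ on this result, so begin with wild type at 0, 15, 30 and 60 minutes. Measure surface staining and Golgi enrichment, which is mean receptor intensity inside the GM130 mask divided by that outside. Run GluN1/GluN3A alongside, since it should collect in the Golgi by about half an hour. Troubleshoot release and staining if that control stays flat or nothing reaches the surface. Keep your overlap score only if wild-type GluN1/GluN2A enrichment rises.

For the mutants, give 1 µM ligand for 60 minutes, with untreated partners for each. Fix for seven minutes in 4% paraformaldehyde, stain unpermeabilized cells with anti-mNeonGreen and a far-red secondary, and refix. Divide each cell's background-subtracted surface signal by its native mNeonGreen fluorescence, aiming for at least 50 cells per condition across independent transfections. Compare your four mutants on that ratio, normalized to released wild type.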